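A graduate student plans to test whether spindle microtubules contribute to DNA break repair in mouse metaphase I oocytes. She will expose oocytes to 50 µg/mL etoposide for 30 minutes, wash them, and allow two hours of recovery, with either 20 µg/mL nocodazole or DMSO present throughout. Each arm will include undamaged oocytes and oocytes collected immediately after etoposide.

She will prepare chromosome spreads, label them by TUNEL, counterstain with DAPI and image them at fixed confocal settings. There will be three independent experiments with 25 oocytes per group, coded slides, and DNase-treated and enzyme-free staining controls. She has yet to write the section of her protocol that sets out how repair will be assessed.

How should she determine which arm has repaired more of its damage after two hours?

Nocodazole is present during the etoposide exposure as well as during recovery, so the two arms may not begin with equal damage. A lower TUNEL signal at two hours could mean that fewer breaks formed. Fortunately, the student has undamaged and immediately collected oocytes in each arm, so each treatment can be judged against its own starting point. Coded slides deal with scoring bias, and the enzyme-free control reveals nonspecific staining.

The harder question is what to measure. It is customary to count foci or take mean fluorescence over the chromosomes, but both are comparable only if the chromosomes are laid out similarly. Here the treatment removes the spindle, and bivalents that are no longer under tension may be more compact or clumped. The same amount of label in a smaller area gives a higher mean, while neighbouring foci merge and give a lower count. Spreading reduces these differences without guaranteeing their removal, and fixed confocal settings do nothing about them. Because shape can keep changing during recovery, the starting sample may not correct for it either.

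Summing the fluorescence would deal with area and merged foci, but would the same breaks receive the same amount of label? The labelling enzyme is added after any change in shape, and it can mark only the ends it reaches. Damaged bivalents left without microtubules might become disorganised enough to hide their breaks, which would look like excellent repair. Undamaged oocytes in nocodazole need not change in that way, and DNase makes fresh ends in accessible DNA, so neither control would settle it.

The comparison needs a measure that does not depend on chromosome packing. She should run comet assays on additional oocytes from all six groups, since lysis strips away that packing. For each arm, she can express the damage above undamaged levels at two hours as a fraction of that present immediately after etoposide, then compare the three paired experiments. The smaller fraction indicates more repair.

The spreads remain useful for recording whether bivalents keep their normal shape. If TUNEL falls in nocodazole while comet tails persist, she should believe the tails and treat the fall as probable under-detection.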